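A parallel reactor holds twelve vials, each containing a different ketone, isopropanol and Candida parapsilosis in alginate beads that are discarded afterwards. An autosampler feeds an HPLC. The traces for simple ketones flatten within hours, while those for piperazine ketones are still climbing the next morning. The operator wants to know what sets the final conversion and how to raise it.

Approximate conversion as X = P(1 − exp(−kt)), where P is the plateau, t is time and k combines enzyme activity with transport through the gel. When kt is large, changing k barely moves X. When kt is small, X ≈ Pkt. Easy ketones therefore hide differences between beads that slow ketones expose.

The gelling ion can change k, so defaulting to calcium can cost tens of percentage points. Zinc may support this yeast's zinc-dependent reductase or alter permeability, although the cause is untested. Its advantage can survive a long cure and amine-bearing substrates. Its drawback is faster decline on reuse, which these vials never involve, so start with zinc.

Drip cells in 1.3% alginate into chilled 2% w/v zinc chloride, cure for 12 hours, and wash three times with 50 mM Tris at pH 7.5. Because the evidence covers one strain, run matched calcium beads too. Compare conversion of the slow ketones at 2, 4, 8 and 24 hours, and confirm enantiomeric excess.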